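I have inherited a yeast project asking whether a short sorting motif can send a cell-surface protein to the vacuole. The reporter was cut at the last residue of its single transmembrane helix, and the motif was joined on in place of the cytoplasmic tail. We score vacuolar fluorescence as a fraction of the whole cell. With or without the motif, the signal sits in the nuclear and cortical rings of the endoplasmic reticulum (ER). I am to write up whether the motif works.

I can't call it inactive yet. A flush cut may remove the lysine or arginine that seats the helix's cytoplasmic end, leaving even a good motif stranded in the ER. I'll check the native sequence just past the cut. If such a residue was lost, I'll compare four reporters: the bare truncation, motif only, basic residue only, and both. ER exit only with both would suggest that the junction masked the motif. The evidence for this comes from one receptor, so yeast needs its own test. For now I'll write "inconclusive."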